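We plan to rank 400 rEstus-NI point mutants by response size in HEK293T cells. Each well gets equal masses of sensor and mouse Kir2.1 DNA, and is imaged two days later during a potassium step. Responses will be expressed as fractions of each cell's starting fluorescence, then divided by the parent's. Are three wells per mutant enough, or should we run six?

Uneven sensor expression is the usual concern, but your fractional readout largely handles that. Before counting wells, notice that every candidate shares its membrane with an abundant helper protein. If a helper affects candidates unequally, their scores include their tolerance of it, and replication only makes that bias more precise.

Kir2.1 does this, probably by contacting the sensor. Even under voltage clamp, and without conducting, it roughly halves the rEstus-NI response. It also shifts the midpoint positive. Otherwise similar mutants lose anywhere from 15% to 65%, so dividing by the parent won't stop you discarding good ones.

Change the channel first. Try chicken Kir2.2, titrating its DNA against measured resting potential. Clamp the parent and several mutants from −120 to +80 mV with and without it, and accept it if losses and midpoint shifts are small and rankings hold. Then choose three or six wells from the scatter on a pilot plate with that channel.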